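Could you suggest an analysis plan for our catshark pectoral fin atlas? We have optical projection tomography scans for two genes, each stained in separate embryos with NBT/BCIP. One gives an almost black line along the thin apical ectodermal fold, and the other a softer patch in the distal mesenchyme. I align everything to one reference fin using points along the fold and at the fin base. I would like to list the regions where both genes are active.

Restain for the fold gene in fresh embryos, using a peroxidase-linked antibody and fluorescent tyramide. Your black precipitate blocks the autofluorescence that shows the fold, which is where your alignment needs guidance. Expect that signal to land in the underlying mesenchyme and put false entries on your list. This expectation comes from limited evidence in limb buds, so check it in your fins by comparing virtual sections before and after warping.

Leave glutaraldehyde out of the fluorescent specimens to keep background down. Fit a thin-plate spline to each fin's anatomy, inspect the fit, and then carry the signal through the same warp. Combine about four or more fins per gene with a voxelwise median. Combining your dark scans would simply preserve their shared error.

Next, map two markers known to be confined to fold and mesenchyme respectively. However deeply they overlap, call any similar overlap between your genes unresolved. Even fluorescent maps cannot reliably separate touching layers, so confirm candidates beside the fold by double labelling and sectioning one fin.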